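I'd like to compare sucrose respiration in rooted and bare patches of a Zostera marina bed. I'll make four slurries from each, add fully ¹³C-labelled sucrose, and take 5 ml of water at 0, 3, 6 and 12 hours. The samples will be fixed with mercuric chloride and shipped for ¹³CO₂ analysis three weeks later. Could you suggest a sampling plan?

Fixing and shipping assumes that respiration stops, yet such samples sometimes show signs of metabolism despite nominally heavy poisoning. Any ¹³CO₂ made in transit would inflate your results.

At every sampling, including zero, immediately freeze 2 ml at −20 °C for sucrose measurement by GC–MS. Seal 3 ml under nitrogen with 50 µl of saturated mercuric chloride, confirming dosing and mixing. This pairing is in use, though untested against poisoning alone. Reject and report vials whose above-background inorganic ¹³C exceeds twelve times the molar sucrose loss by more than measurement error.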